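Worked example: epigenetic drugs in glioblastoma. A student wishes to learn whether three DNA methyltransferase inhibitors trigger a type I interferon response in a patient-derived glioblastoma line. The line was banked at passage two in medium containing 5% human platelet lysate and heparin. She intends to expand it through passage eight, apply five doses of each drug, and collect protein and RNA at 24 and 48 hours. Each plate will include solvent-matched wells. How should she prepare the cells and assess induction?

The important detail is the growth supplement. Human platelet lysate (hPL) can by itself increase phosphorylation of IRF3, STAT1 and STAT2 in glioblastoma cells and raise IFN-β and MxA transcripts. Her solvent wells may thus be stimulated already, and the phosphorylation persists at 2.5% hPL. She should move the line to fetal bovine serum (FBS) and measure the difference first.

The arithmetic shows why. Fold change equals 1 + S/B, where S is the added signal and B the baseline. A hypothetical drug adding eight units gives ninefold induction over a baseline of one, but threefold over a baseline of four. Priming might also exaggerate some responses, and hPL controls alone reveal neither error.

She thaws the cells in their usual medium and, at the first passage, divides them between hPL and 10% FBS without heparin. She allows two or three passages, a provisional interval because nobody knows how quickly activation fades.

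Next she seeds three independent cultures at equal density in each of hPL, FBS, and FBS plus heparin, and harvests them without drug at 24 and 48 hours. She blots phospho-STAT1, total STAT1 and a loading control, and measures IFN-β and MxA mRNA. Expression is 2^(−ΔΔCt), where ΔCt is target Ct minus reference gene Ct, and ΔΔCt subtracts the FBS vehicle's ΔCt. Giving each medium its own calibrator would set every baseline to one.

She proceeds when the FBS baseline stays low across passages, added interferon raises phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β. A persistently high baseline calls for longer adaptation or stock never exposed to hPL. She then banks the cells and seeds and doses in one FBS lot, with matched solvent.

The evidence is narrow and does not separate hPL from heparin, so equally low baselines and similar responses would justify keeping hPL. In that case she should use early passages, since growth can falter by about the fifth.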